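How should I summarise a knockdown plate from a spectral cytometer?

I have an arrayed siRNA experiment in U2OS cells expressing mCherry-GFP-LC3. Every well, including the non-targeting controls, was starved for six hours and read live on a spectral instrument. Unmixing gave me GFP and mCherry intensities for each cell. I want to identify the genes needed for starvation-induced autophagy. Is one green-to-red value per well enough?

Both of your signals are consumed by autophagy: GFP is quenched in autolysosomes, and mCherry is then degraded, sometimes almost keeping pace over six hours. A knockdown that blocks flux can raise both and scarcely alter their ratio, however clean the unmixing.

Repeat the transfections and starvation in cells expressing mCherry-GFP without LC3. Within each line and colour, calculate F = knockdown/non-targeting. Report 1 − F(reporter)/F(control) separately for GFP (formation) and mCherry (degradation). Negative scores mean inhibition. Reports of early red loss are mixed, so compare fed and starved cells yourself.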